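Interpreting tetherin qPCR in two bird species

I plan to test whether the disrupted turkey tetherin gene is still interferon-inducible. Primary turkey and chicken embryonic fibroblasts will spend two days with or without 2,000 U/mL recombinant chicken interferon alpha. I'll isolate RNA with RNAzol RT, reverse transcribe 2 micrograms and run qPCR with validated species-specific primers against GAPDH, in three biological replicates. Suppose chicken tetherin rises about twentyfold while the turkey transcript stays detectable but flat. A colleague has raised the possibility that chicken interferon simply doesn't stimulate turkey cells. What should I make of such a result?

Let's start with what the interferon does in each dish. The twentyfold chicken response tells us that the preparation is active, but turkey cells must recognize it through their own receptor. Species barriers are real for interferons, yet chickens and turkeys are close relatives, and chicken type I interferon is known to act on turkey cells. We are also using 2,000 U/mL, where one unit is roughly a half-maximal antiviral dose. Even a tenfold or hundredfold loss of potency would leave 200 or 20 effective units. A completely flat response would need a loss approaching a thousandfold, which is unlikely here.

What else does two days of interferon do? It slows growth and induces feedback inhibitors, so we could miss an early pulse. However, the chicken transcript is still strongly raised at that point, and equal RNA input with GAPDH normalization handles differences in cell number. GAPDH would have to rise many times over in turkey cells alone to hide a comparable induction, and we would see that in the raw Ct values.

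Then we have the extraction. RNAzol RT removes most genomic DNA, but traces could give a constant signal if the turkey transcript is very scarce. A reaction without reverse transcriptase checks that. It mainly bears on whether we can call the gene expressed, because strong induction should still emerge above a trace background.

So we should read the result as showing that the disrupted turkey gene has lost the strong interferon inducibility seen in chicken, at least in these fibroblasts at two days. Your colleague's explanation is unlikely. We can answer it directly by measuring turkey Mx or OASL in the same cDNA, and we should expect clear induction while tetherin stays flat.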